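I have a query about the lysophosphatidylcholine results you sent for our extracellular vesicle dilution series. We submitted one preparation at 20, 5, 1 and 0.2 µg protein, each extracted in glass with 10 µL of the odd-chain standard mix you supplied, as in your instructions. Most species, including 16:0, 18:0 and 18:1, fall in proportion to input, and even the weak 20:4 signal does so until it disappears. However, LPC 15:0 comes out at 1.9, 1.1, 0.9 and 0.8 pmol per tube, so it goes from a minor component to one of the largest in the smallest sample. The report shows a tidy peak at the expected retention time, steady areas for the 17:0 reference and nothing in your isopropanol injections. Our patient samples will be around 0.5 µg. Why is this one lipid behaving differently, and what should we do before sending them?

The likeliest explanation is a fixed LPC 15:0 background from the standard mix we supplied. Every tube gets the same spike, so anything it contributes takes over as input falls. Your results fit about 0.8 pmol per tube plus 0.055 pmol per µg protein. At 0.5 µg, the vesicles would contribute only about 0.03 pmol, too little for reliable background subtraction.

The mix could contain LPC 15:0 as an ingredient, an impurity in the closely related 17:0 reference or a breakdown product of a 15:0-containing phosphatidylcholine. Extraction solvents or glassware are less likely sources. Our isopropanol injections bypassed both the mix and the extraction, and steady 17:0 areas wouldn't reveal this.

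Please hold the patient samples at −80 °C while we work through the following:

1. We'll check the mix's composition and run it alone, ideally alongside your remaining aliquot, to see whether the 15:0 peak scales with the amount of mix.
2. Please send three buffer-only extractions with the mix and three without. About 0.8 pmol only with the mix confirms the source, while a peak in both sets points to buffer, solvents or glassware.
3. If the mix is responsible, we should switch to deuterated standards without 15:0 chains (some deuterated mixes contain them), then test your preparation at 0.5 µg.

If you don't need LPC 15:0, we can exclude it and proceed once the blanks are clean for the other species. Include extraction blanks spiked with the same lot of mix in the patient batch, and we'll report anything indistinguishable from them as not detected. Send more material if weak species such as 20:4 matter.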